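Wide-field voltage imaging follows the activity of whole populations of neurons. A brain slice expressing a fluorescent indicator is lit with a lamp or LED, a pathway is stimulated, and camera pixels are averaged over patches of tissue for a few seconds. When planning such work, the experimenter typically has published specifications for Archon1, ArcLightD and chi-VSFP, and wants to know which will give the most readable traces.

Do not predict baseline drift from photostability measured in laser-lit single cells. A lamp excites Archon1 weakly, and tissue averages include background fluorescence, whose fading is a possible but untested source of drift. Despite its reputation, Archon1 can give the dimmest, fastest-fading recordings. Allow for several percent in three seconds, roughly double ArcLightD and several times chi-VSFP. Evidence for this order is limited, so record unstimulated sweeps with your experimental lighting and duration. Compare 100 × (F_start − F_end) / F_start before filtering, alongside resting brightness and absolute loss.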